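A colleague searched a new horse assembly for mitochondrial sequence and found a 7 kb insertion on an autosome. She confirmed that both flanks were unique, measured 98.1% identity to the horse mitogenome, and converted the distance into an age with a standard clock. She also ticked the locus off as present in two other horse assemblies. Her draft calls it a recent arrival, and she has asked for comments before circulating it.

Copies of one insertion inherited from a common ancestor should be almost equally similar to a given mitogenome. The draft records presence elsewhere but never makes that comparison. Assembly or polishing can apparently substitute mitochondrial bases inside a properly located insertion, so that a true 90% reads as 98% and the age shrinks about fivefold. The cause is inferred and most loci are consistent, but the date should wait for these steps.

1. Extract the locus by its flanks from independent horse, donkey and zebra assemblies. Score absence only where the flanks meet.

2. Align each copy to the same horse mitogenome, concatenated twice. This is the decisive check. If other horses fall several points below 98.1%, her copy is suspect.

3. Settle any conflict with raw long reads or amplicons anchored in the flanks. Without corroboration, state that the identity is unverified and the insertion could be far older.

4. Bracket the event using several genomes, since introgression and misassembly can mislead. A copy in donkeys puts it before their split from horses, while clean empty sites suggest it came afterwards.

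5. Calculate from alignments exceeding 150 bp, with the control region removed. Below about 10 million years and above 80% identity, use (1 − f) × T. Here T is the age of a reconstructed ancestral mitogenome, and f is the fraction of ancestral-to-modern differences at which the insertion has the modern base. Overwriting distorts this too. For older insertions, use K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Obtain Vmt for that segment by averaging distance over twice the divergence time across species pairs.

6. Compare the result with the bracket and the insertion's place in a mitochondrial tree, and quote a range, because estimates often miss their brackets. Near identity combined with sharing among distant species calls for rechecking the sequence. “Recent” is justified if independent copies agree and close relatives have the empty site.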